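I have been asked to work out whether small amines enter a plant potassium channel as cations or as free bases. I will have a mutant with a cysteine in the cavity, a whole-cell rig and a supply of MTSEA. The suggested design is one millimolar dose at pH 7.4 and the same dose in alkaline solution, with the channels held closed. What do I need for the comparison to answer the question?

If the rate barely changed, I would be tempted to rule out the cation. That reasoning fails at cysteine 679 in closed rat TRPV1, where modification follows charged MTSEA but slows only twofold when high pH removes ninety percent or more of it. My best bet for the cause is a reaction running almost at its limit, ahead of compensation by more thiolate or shifted gating, although those could contribute. Such a limit might be the wait for the cysteine to swing into view, or the wait for lodged reagent to react. I need to see whether my channel is similarly insensitive.

So my first priority is to change concentration alone. I will measure τ in fresh 2 mM and 0.1 mM MTSEA at pH 7.4. About twentyfold slowing would let me assume proportionality across that span at that pH.

If I get far less, I will try τ ≈ τmin × (1 + K/C), where C is active reagent. On a plot against 1/C, I read τmin from the freely fitted intercept and divide the slope by it for K. The line has to forecast a third dose, say 0.4 mM, or I will drop it and use doses where rate scales directly.

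I also need to keep other losses of current out of τ. Every other sweep will be reagent-free to track rundown, and I will wash before reading inhibition. Adding 40 mM L-cysteine to the internal solution each morning will scavenge reagent arriving through the membrane.

For the species question, one workable design repeats both doses near pH 10. I will calculate the charged share as 1/(1 + 10^(pH − 8.5)) from the actual meter reading, since 9.5 means a tenfold loss and 10.0 a thirtyfold loss. Then I can plot τ against each form's inverse concentration and favor whichever explains the trend better. I will book the dilution recordings first.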